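A pharmacologist would expect an inactive analogue to reveal a drug's background toxicity. But PIR3.5, the control for the kinase inhibitor IPA-3, outkills it in certain leukaemia lines, for reasons unknown. The comparison then cannot show how the inhibitor kills.

A materials tester would expect bare steel to be a passive reference for an antiviral coating. During long wet contact, though, steel itself sharply reduces recovery of some viruses, and a working coating looks ineffective. In both cases the reference has unrecognised activity.

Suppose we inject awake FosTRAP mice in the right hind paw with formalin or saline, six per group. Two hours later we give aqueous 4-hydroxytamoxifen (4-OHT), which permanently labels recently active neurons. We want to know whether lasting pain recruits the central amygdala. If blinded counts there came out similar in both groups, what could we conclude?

With no unstimulated group, similar counts could mean that neither intervention acts or that both do. An active reference absorbs the difference being sought.

| Treatment | Reference | Reference's own action |
|---|---|---|
| Inhibitor | Analogue | Kills cells |
| Coating | Steel | Depletes virus |
| Formalin | Saline injection | Activates the amygdala through handling and puncture |

At two hours, saline injection still raises labelling. The comparison therefore understates recruitment, and concluding that pain leaves the region untouched would be unjustified.

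Because formalin also requires an injection, substituting another control would leave irrelevant cells tagged. Instead, select the 4-OHT delay that best separates formalin from saline, regardless of when Fos peaks. At five hours, saline labelling is near baseline while formalin labelling continues, although this is a starting point and not a proven optimum. Repeat with 50 mg/kg 4-OHT at two and five hours, adding a group given nothing else. Keep the delay at which saline comes close to that group and formalin remains well above it.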